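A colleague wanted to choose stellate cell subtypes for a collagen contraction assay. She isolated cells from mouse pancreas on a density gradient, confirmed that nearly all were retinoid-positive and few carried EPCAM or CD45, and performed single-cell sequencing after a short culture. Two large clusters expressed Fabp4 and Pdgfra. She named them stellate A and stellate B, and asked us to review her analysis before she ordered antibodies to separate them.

The antibody order should wait, because one cluster may be mesothelium from the organ's surface. Mesothelial cells express Fabp4, Pdgfra and Pdpn, appear to pass retinoid gates, and escape EPCAM and CD45 exclusion. They can account for around a third of such a preparation, although how often this happens is poorly established. Her contraction assay could end up comparing two different cell types.

She should first plot Msln, Upk1b, Dpt and Ly6a. Any cluster positive for Msln and Upk1b and negative for Dpt should be labeled mesothelial and removed. Krt19 in that cluster would not establish a ductal origin. She can then recluster the remaining fibroblasts to look for subtypes.

For the assay itself, she should count GPM6A-positive mesothelium and SCA1-positive fibroblasts among all nucleated cells at the intended culture age. If mesothelium is appreciable, she should collect retinoid-positive, SCA1-positive cells lacking F4/80, CD31 and CD45, then restain to confirm depletion. LY6C and DPP4 cannot replace SCA1 in this parent gate, because each marks only some fibroblasts.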